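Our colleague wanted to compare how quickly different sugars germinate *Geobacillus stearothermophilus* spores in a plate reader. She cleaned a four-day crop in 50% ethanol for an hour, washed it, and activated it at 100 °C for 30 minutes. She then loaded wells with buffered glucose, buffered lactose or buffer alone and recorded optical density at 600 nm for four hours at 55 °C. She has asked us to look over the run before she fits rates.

Optical density falls as spores germinate and lose refractility, so each curve reflects both the sugar and the pretreatment. In this genus, ethanol alone activates spores, as does heat alone. Ethanol followed by that heating step, however, nearly abolishes the sugar response, even with washing in between. Her curves will probably be too flat to rank the sugars.

She should repeat the run with spores grown for four days at 55 °C and activated only once. The smallest change is to keep the 50% ethanol for one hour at 25 °C, wash four times with water, and omit the heating. Alternatively, she can clean with water only, heat at 100 °C for 30 minutes, and cool on ice.

The evidence covers few strains, so she should run untreated, ethanol-only, heat-only and ethanol-then-heat portions of three independent crops, with and without 100 mM glucose. Phase contrast at zero and four hours will confirm that any fall in density is germination. Her original spores may well be alive, which plating on rich agar can show.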